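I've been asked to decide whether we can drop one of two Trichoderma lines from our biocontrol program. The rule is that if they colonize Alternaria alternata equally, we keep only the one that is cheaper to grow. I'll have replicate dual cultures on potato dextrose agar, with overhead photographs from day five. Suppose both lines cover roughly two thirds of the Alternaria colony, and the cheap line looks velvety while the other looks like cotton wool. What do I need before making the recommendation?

The decision depends on the word "equally," and my photographs can't establish that. A view from above measures neither thickness nor buried growth, and a strain with thicker aerial growth can colonize more heavily while appearing to cover the same area. The evidence is thin and comes from fluG-overexpressing T. guizhouense against Alternaria and some Fusarium species. For our lines it is a risk, and I should check it before discarding the cottony one.

First I need a validated absolute qPCR assay with primers that detect both Trichoderma lines and don't amplify Alternaria. Then I'll set up three or four plates per line, plus spares, since harvesting destroys the culture.

Five days after adding Trichoderma, I'll photograph the plates and measure coverage by image analysis, which might catch a small difference that my eye misses. I'll note any sporulation too.

Next comes the essential step. I'll harvest each whole Alternaria colony, including all the Trichoderma lying on it, and extract the DNA. I'll run it against standards of known copy number and correct for dilution and extract volume to get Trichoderma copies per colony.

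I mustn't equate those copies with living hyphae, because spores and dead cells contain DNA too. If the line with more copies is also sporulating, I'll repeat with an earlier harvest before crediting its hyphae.

Locating the growth would take strains transformed with different fluorescent proteins, such as mCherry and EGFP, and vertical sections of the contact zone at days 3 and 5. That is qualitative, so I'll add it if labeled strains are available, but base the comparison of amounts on the counts.

If coverage and copies both match closely across replicates, I'll recommend the cheaper line. If the cottony line has clearly more copies, I'll report both measures and advise against dropping it as a duplicate.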